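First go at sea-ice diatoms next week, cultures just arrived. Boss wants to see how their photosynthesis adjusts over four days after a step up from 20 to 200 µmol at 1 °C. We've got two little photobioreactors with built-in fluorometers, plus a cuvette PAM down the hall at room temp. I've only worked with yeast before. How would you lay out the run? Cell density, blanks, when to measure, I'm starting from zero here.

I'd step one reactor up to 200 µmol, keep the other at 20, and use the built-in fluorometers for the time course. Repeat with the reactors swapped, aiming for three runs, since each vessel is one replicate.

1. Settle the cultures first. Keep them at 1 °C and 20 µmol in the supplier's medium, with silicate, on their existing photoperiod. Keep a backup flask. Doubling takes days and acclimation two weeks or more, so treat next week as a pilot.
2. Start thin to limit self-shading. Aim for roughly 50 to 100 µg chlorophyll a per litre, mix gently, and dilute with prechilled medium as needed.
3. Check light and temperature inside the filled vessels, because brighter lamps can warm them.
4. Blank each instrument with 0.2 µm filtered culture at your measuring settings. Leave signal headroom for growth, then fix the gain.
5. Record a day or two of baseline. Steady Fv/Fm around 0.55 to 0.65 is healthy.
6. After the step, measure ΦPSII, the operating efficiency in the light, at 15 and 30 minutes, at 1, 2, 4 and 8 hours, then every four hours. Keep saturating flashes sparse, as they can add stress.
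7. Sample both reactors for the PAM before the step, at 1 and 6 hours, then at the same time daily. Read Fv/Fm after 30 minutes of cold darkness, and run a rapid light curve on a fresh aliquot, with about eight 30-second steps. Diatoms can stay quenched in darkness, so try very dim recovery light in the pilot too.
8. Take daily cell counts and chlorophyll samples, budgeting to remove under a fifth of the volume overall.

Your biggest trap is the warm PAM. Move it somewhere cold if possible. Otherwise, carry samples in ice water, prechill the cuvette, wipe off condensation and take only quick Fv/Fm readings.

Expect efficiency to drop, then partly recover over days. If Fv/Fm keeps falling below about 0.3, try 100 µmol next time.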